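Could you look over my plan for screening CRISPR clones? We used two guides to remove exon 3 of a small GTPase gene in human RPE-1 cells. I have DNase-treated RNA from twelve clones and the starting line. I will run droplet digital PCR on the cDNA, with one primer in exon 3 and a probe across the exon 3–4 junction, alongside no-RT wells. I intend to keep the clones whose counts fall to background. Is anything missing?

That rule could make you discard true knockouts. Your gene may have retrocopies, which are spliced mRNAs reinserted elsewhere in the genome as DNA. A recent copy can escape editing while retaining both primer sites and the probe junction. If transcribed, it gives positive droplets even though the no-RT wells are clean.

1. Before ordering the assay, search the human genome with the spliced mRNA for intronless matches. Include other genes' introns and alternative assemblies. Do not dismiss a copy because expression databases omit it.

2. Align any copies with the parent gene, including the untranslated regions. Put primer 3' ends on differences, keeping one primer in exon 3, and check specificity on cloned parent and copy templates. Alternatively, find a restriction site present only in the parental amplicon.

3. For the digest, amplify cDNA from the starting line and clones by ordinary PCR, and run each product cut and uncut. Score clones by loss of the parental fragments, even if an uncut band remains. Include pure parental product to show complete digestion. Heteroduplexes can also resist cutting, so uncut intensity does not measure copy abundance.

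4. Clone any residual product into a plasmid and sequence several inserts, since multiple copies may contribute. Match variants to genomic loci to exclude polymerase errors. Truly parental sequence suggests contamination, a wrong genotype or incomplete deletion.

5. Keep the no-RT wells to confirm that the signal comes from RNA. Use cap-dependent 5' RACE if you need to know whether a copy makes its own capped transcript.

6. Test for exon-skipped parental RNA with primers outside the deletion.

How often copies interfere is not established, so let the search guide you. If no transcribed copy matches your assay, true knockouts should fall to background as you planned.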